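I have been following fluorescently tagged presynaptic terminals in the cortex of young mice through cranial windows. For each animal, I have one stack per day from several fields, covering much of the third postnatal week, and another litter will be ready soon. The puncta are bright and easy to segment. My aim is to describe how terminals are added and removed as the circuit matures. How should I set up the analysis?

The usual approach is to pair puncta across days and call the leftovers formed or eliminated, but this overstates both rates. Developing puncta move, split and merge within minutes, so a surviving terminal can register as one loss plus one gain. Large puncta move too, which defeats size filtering, and a wider search radius picks up neighbors.

Use your existing stacks for net change. Count puncta in the same volume with fixed settings, omitting sessions with bone regrowth or shifted punctum intensity. Calculate D = count/volume, then percentage change as 100 × (D₂ − D₁)/D₁. Plot each field before pooling, and group fields by animal. A flat curve can still conceal balanced addition and removal.

Follow individual puncta only in movies of the next litter. At each age, take a stack every 30 seconds for up to 30 minutes. Count steps above 0.1 µm/s as movement, provided that exceeds stationary jitter. Report the fraction moving within a fixed window for each size class, with splits and merges tallied separately.

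How much daily matching exaggerates turnover has not been measured, but your movies will show whether puncta escape a plausible matching radius.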